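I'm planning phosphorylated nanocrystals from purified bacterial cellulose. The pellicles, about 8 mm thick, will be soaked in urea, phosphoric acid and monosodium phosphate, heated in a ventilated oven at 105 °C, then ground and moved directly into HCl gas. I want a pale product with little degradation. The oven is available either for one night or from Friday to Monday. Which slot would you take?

The shorter slot sounds gentler, but heating is your only means of removing spare reagent before a harsh treatment. Shortening such a step can protect a material in the oven while leaving it full of substances that react badly afterwards.

Your pellicles must first lose a great deal of water, and then urea, which decomposes slowly at this temperature. One night could give beautifully white flakes that are ruined in the reactor. With unwashed cotton, an unfinished cure leads to almost instant, permanent blackening in HCl gas at room temperature, probably through urea or its decomposition products. I suspect that bacterial cellulose behaves similarly, although I can't promise the same timing.

Take the weekend, and arrange to come in and weigh. Cotton takes two to three days to finish losing urea and its labile products. Follow your own mass curve beyond its linear stretch, and remove the pellicles when it nearly flattens, accepting a faintly brown surface. Grind them, let them regain about 6% moisture, and expose a small sample, which should darken only slightly. If it turns black, extend the cure before committing the rest.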